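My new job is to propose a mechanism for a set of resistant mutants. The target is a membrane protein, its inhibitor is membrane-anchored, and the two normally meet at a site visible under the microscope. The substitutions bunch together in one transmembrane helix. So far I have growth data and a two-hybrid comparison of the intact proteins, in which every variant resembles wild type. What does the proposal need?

Matching colour doesn't tell me that the inhibitor still arrives, since that signal can outlast recruitment. How often is unclear, so I'll check directly. I'll introduce each substitution at the endogenous locus, mark the site independently, and score how frequently tagged inhibitor appears there, verifying its integrity and abundance. If some stable portion suffices for localization, I'll compare its binding to normal and resistant targets, keeping the intact inhibitor as a reference. Losing both localization and that binding would favour defective recruitment. Hyperactivation and tolerance can wait for those answers.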